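A hasty reader, seeing that oral and injected vancomycin change a rat's blood metabolites similarly, might decide that gut bacteria are uninvolved. Injection, after all, is supposed to bypass them. Yet some injected drug may reach the intestine in bile, so subtracting that group can discard a real microbial effect.

A similar error arises in RNA splicing. Test sequences are scored against a published neutral insert, which sometimes carries an unnoticed suppressing motif. A genuine suppressor then scores as inert. In both cases, a comparator trusted to do nothing shifts the measurement in the same direction as the thing under test.

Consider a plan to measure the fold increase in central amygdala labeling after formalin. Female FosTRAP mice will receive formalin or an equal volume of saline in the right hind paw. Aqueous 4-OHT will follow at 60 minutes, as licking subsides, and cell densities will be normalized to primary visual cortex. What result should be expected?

The saline injection corresponds to the injected antibiotic and the neutral insert. It omits the irritant but retains the handling and puncture, to which the central amygdala responds. CreER made during that response lingers, and 4-OHT acts for hours. The denominator will probably be inflated, by an unknown amount, and formalin will seem less selective than it is. Dividing by visual cortex won't remove a response local to the amygdala.

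The remedy depends on a particular fact about this system: the two responses have different lifetimes. Saline labeling remains raised at a two-hour delay but approaches unstimulated levels at five, whereas formalin-driven activity outlasts the licking. Give 4-OHT, at 50 mg/kg, five hours after the paw injection. Because the timing evidence is preliminary, first compare two and five hours against mice given 4-OHT alone. Select the delay with saline near that baseline and formalin well above it, even if the other labels more cells.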